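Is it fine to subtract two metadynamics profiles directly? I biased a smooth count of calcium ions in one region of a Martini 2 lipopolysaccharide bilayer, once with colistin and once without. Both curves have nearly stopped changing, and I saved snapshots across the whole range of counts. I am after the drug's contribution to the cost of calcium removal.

A quick subtraction could give that contribution the wrong sign. Calcium depletion can freeze the surrounding sugars, ions and water in Martini 2, and with colistin this happens while more calcium remains.

Restart snapshots across your range, restraining each count for equal durations. For each, generate time-averaged calcium, sugar and headgroup-water maps, and calculate phosphate root mean square fluctuations. Sharper spots and smaller fluctuations than in an unbiased, colistin-free bilayer reveal freezing. Subtract only where both systems are mobile. The supporting evidence is narrow, so check the sign atomistically too.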